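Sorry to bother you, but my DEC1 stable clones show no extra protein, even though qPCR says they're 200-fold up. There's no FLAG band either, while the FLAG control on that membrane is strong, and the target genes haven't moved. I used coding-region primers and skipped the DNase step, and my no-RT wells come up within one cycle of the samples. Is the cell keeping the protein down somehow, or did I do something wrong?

Your qPCR is very probably reading DNA, so there's no reason yet to think the cells are holding the protein down. A no-RT signal within one cycle means that roughly half or more of the signal comes from DNA, and coding-region primers readily amplify the integrated construct. With no FLAG band or target response, the clones probably express little or no DEC1. It's an easy thing to be caught by, and easy to check.

Treat your remaining RNA with DNase and repeat the qPCR, including no-RT and water controls. You want the no-RT wells at least five cycles later than the samples, ideally ten. If the water also amplifies, replace the reagents, as plasmid contamination is likely. Exon-spanning primers won't solve this, because the construct already has the exons joined.

Meanwhile, transiently transfect the plasmid into HEK293T cells and blot for FLAG and DEC1 after 24 to 48 hours. If there's no band, sequence the promoter, insert and tag. If it works and the clones' mRNA increase disappears, they have silenced or disrupted the cassette. Only if the mRNA stays high would I test degradation, using 10 µM MG132 for four to six hours.

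If you need to remake them, use a doxycycline-inducible vector, since DEC1 can slow growth and favour non-expressers, and screen by FLAG blot first.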